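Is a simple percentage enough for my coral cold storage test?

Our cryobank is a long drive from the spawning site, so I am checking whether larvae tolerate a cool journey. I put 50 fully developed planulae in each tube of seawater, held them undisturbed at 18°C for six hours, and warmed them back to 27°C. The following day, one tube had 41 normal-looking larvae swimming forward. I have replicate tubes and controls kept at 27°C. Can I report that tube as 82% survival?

Yes, 100 × 41/50 = 82% is the right figure for that tube.

The time to distrust this calculation is after vitrification and warming. Coral larvae taken to cryogenic temperatures can apparently crack, and the pieces may pass for small but otherwise normal larvae. People doing that work need to measure volumes against untreated controls, because several swimmers may have come from one animal.

Your planulae sat in liquid seawater at 18°C. Nothing froze or turned to glass, so that source of extra swimmers is absent, and you can take each swimmer as one survivor without adding a sizing step.

Apply the same rule to every tube at the same time after warming, accepting normal shape with directional swimming and rejecting larvae that only spin or lie still. Then give the mean and spread for the cooled tubes and the controls, treating each tube as one replicate. Describe the result as next-day survival. If you also need to know whether the larvae will settle after the journey, run a settlement assay.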